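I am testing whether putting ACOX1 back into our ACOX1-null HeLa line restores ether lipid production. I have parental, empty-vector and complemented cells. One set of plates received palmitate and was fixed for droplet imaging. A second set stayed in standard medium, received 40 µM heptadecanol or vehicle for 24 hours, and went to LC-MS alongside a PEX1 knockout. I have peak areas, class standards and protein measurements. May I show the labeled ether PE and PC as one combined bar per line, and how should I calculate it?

Yes, go ahead with the combined bar. Pooling becomes misleading when cells are labeled in the presence of added palmitate. Wild-type ether PC labeling then falls, and a beta-oxidation mutant can regain ether PE with no gain in PC, so a total distorts both the recovery and its reference. Your palmitate went only to the imaging plates. The extracted cells had no fatty acid supplement, and under those conditions both classes report a synthesis defect.

1. Collect the main labeled ether species in PE and PC, which are O-37:4, O-37:5, O-39:6 and O-39:7. Keep those that are abundant and increase with labeling time in your parental cells, and use the same list for every sample. Omit odd-chain diacyl species, because they appear even without peroxisomes.
2. Divide each peak area by that of its class standard, normally PE(14:0/14:0) or PC(14:0/14:0). Multiply by the amount of standard added, and divide by the sample's protein in mg.
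3. For each line, take the vehicle value away from the heptadecanol value. This removes signal that was there without labeling.
4. Add the corrected values within each replicate, and plot the replicates over the bar. Label the axis in arbitrary units, as the instrument responds differently to different species.
5. Check that the PEX1 knockout is close to zero, which supports the peroxisomal origin of the signal.
6. Compare complemented cells with empty-vector cells to establish recovery, and with parental cells to see its extent.

A total that rises from the empty-vector level toward the parental level can be read in the ordinary way, as rescue by ACOX1. In the legend, call the quantity net heptadecanol incorporation into ether lipids. Because you supplied the alcohol, the measurement does not test whether the cells can make their own.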